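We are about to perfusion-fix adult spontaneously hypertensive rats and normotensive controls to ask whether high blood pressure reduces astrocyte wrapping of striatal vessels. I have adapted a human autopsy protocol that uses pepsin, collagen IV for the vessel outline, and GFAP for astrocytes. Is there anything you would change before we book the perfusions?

Yes, add a separate vessel marker and take your outline from it. Rat vessels with the heaviest wrapping often barely stain for collagen IV, pepsin notwithstanding, so the human protocol would probably understate coverage. This rests on few observations, so check both strains first. Accept a marker only if it follows wrapped vessels without interruption and GFAP matches standard fixation. Tomato lectin can be patchy in mice, while fluorescent gelatin can cost them GFAP signal. Then report, per rat, the percentage of the new outline that GFAP contacts.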